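Acid hydrolysis is meant to turn a cellulose powder into sugars that can be measured. With some coarse, clumped grades, the standard one-hour soak leaves solids behind and glucose reads low, probably because the acid is slow to reach the interior. Grinding and a four-hour soak improve recovery.

A DNA-removal column has a similarly simple job in purifying RNA from sputum. Bacterial DNA escapes it nonetheless, probably sheltered in cells that the extraction buffer fails to open, unless these are first broken with beads. In each method, adequate chemistry appears to be defeated by lack of access.

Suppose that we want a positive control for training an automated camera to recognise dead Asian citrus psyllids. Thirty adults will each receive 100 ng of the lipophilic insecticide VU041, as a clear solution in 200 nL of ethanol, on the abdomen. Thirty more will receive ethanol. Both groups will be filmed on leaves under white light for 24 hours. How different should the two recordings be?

VU041 is the working chemical here, and the insect's waxy exterior corresponds to the dense clump or bacterial wall. Expect the recordings to look much alike, with most insects alive in both. The camera would have few deaths to learn from, and might be blamed for failing to separate the groups.

The insects must remain whole, so the mechanical remedies do not carry over. Instead, VU041 needs a trace of nonionic surfactant, however clear its solution looks. This probably improves spreading and uptake, and brings the LD50 down to a few tens of nanograms. Keep the dose and solvent, but dissolve the compound at 0.5 mg/mL in ethanol containing 0.01% Tween-80, and give the comparison group that vehicle too. Confirm by eye that most treated insects die and that more than 90% of controls survive.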